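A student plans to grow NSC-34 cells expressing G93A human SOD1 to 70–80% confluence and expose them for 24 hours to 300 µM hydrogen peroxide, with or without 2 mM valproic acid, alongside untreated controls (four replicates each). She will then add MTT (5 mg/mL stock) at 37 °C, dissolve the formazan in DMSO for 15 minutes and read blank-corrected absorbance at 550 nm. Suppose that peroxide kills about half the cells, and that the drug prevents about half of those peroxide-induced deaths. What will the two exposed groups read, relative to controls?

Peroxide enters the cells within minutes and is largely consumed over the first few hours. Badly damaged cells lose their reducing capacity and die, while the others have most of a day to restore their NADH and NADPH. Lingering metabolic suppression could make survivors look dead in an MTT assay, but this matters most soon after exposure. By 24 hours little peroxide should remain, and attached survivors should make formazan roughly in proportion to their number.

Meanwhile, untreated cells keep dividing while stressed cells may pause, which would lower both exposed readings relative to control. Starting at 70–80% confluence limits that extra growth, so a modest downward shift is more likely than a different pattern.

Cells given 2 mM valproate also experience histone deacetylase inhibition, which can slow division and alter metabolism. Erasing the rescue would require a one-third fall in signal from the protected culture, more than is likely over one day in nearly confluent wells. A valproate-only group would measure any smaller contribution.

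The peroxide group should therefore read about 50% of the blank-corrected control absorbance. Preventing half of those deaths restores another quarter of the original population, so peroxide plus valproate should read about 75%. If controls read 0.80, the exposed groups would be roughly 0.40 and 0.60, possibly a little lower.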